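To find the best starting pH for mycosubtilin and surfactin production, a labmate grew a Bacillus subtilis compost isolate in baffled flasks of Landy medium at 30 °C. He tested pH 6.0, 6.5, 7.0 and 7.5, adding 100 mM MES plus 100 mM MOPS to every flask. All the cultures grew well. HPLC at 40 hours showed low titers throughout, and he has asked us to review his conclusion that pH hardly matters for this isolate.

The conclusion is premature because every flask contained MES. At 100 mM it can suppress both products, with mycosubtilin falling to around a sixth of what MOPS alone supports. Blending buffers keeps the recipe uniform, but may flatten the entire response. His early harvest could also have missed most of the surfactin. He should repeat the screen as follows.

1. Drop MES and use 100 mM MOPS (20.9 g/L free acid), accepting somewhat more drift. This is the most important change. Adjust the complete medium to each pH at 30 °C and filter-sterilize it. Run triplicates, keep pH 6.5, and add an unbuffered control, which may swing by up to about three units.

2. Work out where buffering is weak. Capacity equals 2.303 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). With a pKa of 7.2, his four conditions provide about 13, 32, 55 and 51 mM per pH unit. Holding pH 6.0 would therefore take a controlled reactor.

3. Compare any other buffer, including his blend, with MOPS at an identical starting pH. If titers differ, test with and without it under automatic pH control to separate inhibition from drift.

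4. Record pH, biomass and each lipopeptide about every 12 hours for at least 72 hours, extending the run if titers are rising. Surfactin can surge after 48 hours, while mycosubtilin can peak and then decline.

5. Select pH and harvest time jointly, using titer, product per gram of dry biomass per hour, and the product ratio. Inspect the pH curves before crediting starting pH. Normal growth with less product than the unbuffered control points to the buffer.

The evidence for suppression is narrow, does not cover blends, and leaves open whether MES or an impurity is responsible. Step 3 will show whether his isolate is affected.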